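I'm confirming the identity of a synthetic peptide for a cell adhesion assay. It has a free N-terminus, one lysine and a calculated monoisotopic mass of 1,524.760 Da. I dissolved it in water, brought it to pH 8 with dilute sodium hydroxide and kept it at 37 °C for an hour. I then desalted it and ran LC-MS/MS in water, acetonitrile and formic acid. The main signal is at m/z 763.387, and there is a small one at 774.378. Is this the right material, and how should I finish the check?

Your masses fit the intended peptide, and a routine identity check is enough.

Raising the pH calls for extra care when the base is a trialkylamine. Trimethylamine, triethylamine and tripropylamine can carry aldehydes that add 12, 26 or 40 Da to an N-terminus, and they are pretreated with a primary amine to prevent this. You used sodium hydroxide, and your mobile phases contain no trialkylamine. That source of aldehyde is absent, so you need no scavenger or added search modification for it.

1. Confirm the charge from the isotope pattern. Peaks about 0.5 apart in m/z indicate a doubly charged ion.

2. Calculate the expected position. For two protons, m/z is (1,524.760 + 2 × 1.00728) / 2, or 763.387. This agrees with your main signal. Check that the unrounded value falls within your instrument's usual mass tolerance.

3. Assign the smaller signal. It lies 10.991 higher, which corresponds to 21.982 Da at charge two. That is the ordinary replacement of a proton by sodium, and a little commonly survives desalting. Overlay the two extracted ion chromatograms, which should share a retention time. Wash the desalting cartridge more thoroughly if the sodium signal becomes troublesome.

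4. Match the fragments from the protonated precursor to the predicted b and y ions, using your normal settings. Look for coverage along most of the chain, since intact mass alone cannot establish the order of the residues.

5. Inspect the remaining chromatogram against a blank for the usual synthesis impurities, including deletions and leftover protecting groups. If you need a purity figure, integrate a UV trace at 214 nm, because different species ionize with different efficiencies.

If the fragments agree and the purity meets your assay's requirement, record the identity as confirmed, note the minor sodium ion and use the peptide as planned.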